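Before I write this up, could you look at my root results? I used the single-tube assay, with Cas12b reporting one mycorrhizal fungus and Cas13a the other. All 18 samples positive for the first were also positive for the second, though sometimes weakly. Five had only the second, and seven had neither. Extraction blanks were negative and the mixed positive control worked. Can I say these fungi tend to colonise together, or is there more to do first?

There's one check to do first: run the first fungus alone through the full duplex. You never saw it without the second, which is also what you'd get if activated Cas12b were cutting your RNA reporter. AapCas12b and BrCas12b can both cut RNA, though this doesn't cause false signals in every assay. Blanks and a mixed positive can't reveal it.

1. Test each fungus separately, using pure DNA or synthetic target, in a dilution series reaching your strongest sample's level. If the first lights only its own channel, that concern is largely settled.
2. If it lights both, repeat without Cas13a. Persisting signal means reporter cutting or optical bleed, and leaving out the RNA reporter separates them, since only bleed remains. Correct bleed by subtraction. For cutting, use separate tubes, or pair AapCas12b with HheCas13a and a poly(U) reporter, which AapCas12b tends to spare. Check that HheCas13a gives enough signal in one tube, then repeat step 1. Signal that needs Cas13a suggests guide cross-reactivity or contaminated template.
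3. Retest the 18 double positives, weakest first, with a Cas13a-only assay or species-specific qPCR. Be especially wary of weak signals that track the first channel.
4. Amplify a plant gene from the seven double negatives, because failed or inhibited extracts would inflate the association.

If the calls hold, the association is strong (Fisher's exact test, p < 0.001), assuming independent plants. You can then say the fungi were detected together more often than expected by chance, while checking whether site or host explains it. Claiming colonisation is safer with stained roots as support.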